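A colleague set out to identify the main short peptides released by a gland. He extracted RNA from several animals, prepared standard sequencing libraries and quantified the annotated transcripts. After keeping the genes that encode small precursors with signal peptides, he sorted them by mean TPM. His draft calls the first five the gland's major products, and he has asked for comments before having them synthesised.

This list could present a barely produced peptide as a major product. Some such genes have most of their reads in a long 3′ untranslated region, and TPM counts those reads even when the coding sequence is thinly covered. Before ordering, align to the genome and divide the aligned bases between each start and stop codon by the coding length. Scale by the sample's summed coding depths, average across animals and rank again. Then view each leader's coverage, confirming that reads span the mature peptide. Where untranslated reads explain a disagreement, prefer the coding rank.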